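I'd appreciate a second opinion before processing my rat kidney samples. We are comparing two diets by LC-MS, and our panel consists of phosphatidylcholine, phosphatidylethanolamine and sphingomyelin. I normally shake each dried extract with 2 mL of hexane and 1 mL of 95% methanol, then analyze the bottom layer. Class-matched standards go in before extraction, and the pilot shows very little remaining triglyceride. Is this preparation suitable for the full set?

A hasty verdict that your methanol is too wet would make you redevelop a sound preparation. That concern applies when measuring ceramides, which lose over half their methanol-layer signal at 5% water relative to anhydrous solvent, and are better served by 2%. Your panel contains no free ceramides. All three classes, including sphingomyelin despite its ceramide backbone, have polar head groups and favor methanol throughout this range. Keep your 95% methanol, partition once, dry and reconstitute the lower layer, and quantify against your standards as planned.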